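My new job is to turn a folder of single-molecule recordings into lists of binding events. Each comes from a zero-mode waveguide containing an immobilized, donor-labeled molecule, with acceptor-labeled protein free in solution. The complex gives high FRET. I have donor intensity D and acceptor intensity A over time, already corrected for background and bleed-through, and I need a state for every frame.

Most people would begin by thresholding A/(A + D). But protein stuck in the waveguide raises A even with donor-only excitation, so I'd record binding that never happened. Sticking doesn't lower D, which gives me a way to tell them apart.

I'll remove donor blinks and bleaching, take each molecule's median unbound donor intensity as D0, and compute A × (D − D0)². That becomes large when acceptor light accompanies a donor drop. I'll draw one threshold for each trace, between its baseline and its clearly anticorrelated events, and label everything above it bound.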